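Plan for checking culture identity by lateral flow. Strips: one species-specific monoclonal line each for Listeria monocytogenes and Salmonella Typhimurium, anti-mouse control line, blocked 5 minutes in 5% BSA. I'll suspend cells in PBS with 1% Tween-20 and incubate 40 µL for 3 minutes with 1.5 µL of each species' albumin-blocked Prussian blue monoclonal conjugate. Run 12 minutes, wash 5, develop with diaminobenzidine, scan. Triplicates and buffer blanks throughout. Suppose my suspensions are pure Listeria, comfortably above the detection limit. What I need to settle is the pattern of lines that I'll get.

The Listeria conjugate will coat the cells, and the Listeria capture line will retain them. Excess conjugate of both kinds will reach the anti-mouse line and bind there. Prussian blue then catalyses diaminobenzidine oxidation in the peroxide-containing developer, darkening the lines where particles are held.

Could mixing the conjugates colour the Salmonella line too? That would need labelled Listeria or free conjugate to stick to the wrong capture antibody and survive the wash. The monoclonals are species-specific, and these organisms have very different surfaces. Both membrane and particles are albumin-blocked, 1% Tween-20 suppresses weak adsorption, and the five-minute wash clears loose particles before amplification. Salmonella conjugate riding on Listeria cells would only add colour at the Listeria line. I have no reason to expect a false line under these conditions.

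Buffer blanks should show only the control line. **All three sample strips should show a clear Listeria line and a clear control line, with the Salmonella position blank.**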